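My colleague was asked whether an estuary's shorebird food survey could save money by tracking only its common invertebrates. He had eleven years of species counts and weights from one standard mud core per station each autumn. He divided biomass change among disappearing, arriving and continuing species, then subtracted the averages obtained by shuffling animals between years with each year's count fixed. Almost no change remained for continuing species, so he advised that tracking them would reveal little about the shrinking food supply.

Rebuild the baseline from two random halves of each individual core before this advice goes out. Both halves come from one moment, so no decline can enter the difference between them. His shuffles retained the high early counts and low late counts. If every species had halved, they would reproduce that fall, and subtraction would leave about zero. Continuing species could thus account for most of the missing food and still look stable.

I would redo the work in this order.

1. For a core with N animals, draw a Poisson number with mean N/2. Put that many randomly chosen animals into A, without replacement, and the others into B. Draw again if either is empty.
2. Compare the halves in both directions to obtain the zero-year point. Biomass of species exclusive to the first counts negatively as loss, biomass exclusive to the second is gain, and the balance of the change belongs to continuing species.
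3. Compare autumns using the same A halves, and likewise the B halves. Express everything per half-core.
4. Use several starting years, retaining intervals represented by two or more year pairs.
5. Regress each component on interval, zero included, with random effects for station, starting year and comparison year. Apply sign(x)√|x| if residuals have heavy tails.
6. Run that model on 1,000 random subsets, each using a core at most once, and give the median with the 2.5th and 97.5th percentiles.
7. Repeat without the zero-year points, with other starting years, and without species found at few stations.

If continuing species carry the decline and are mostly the common ones, the cheaper survey is defensible. If disappearances increasingly outweigh arrivals, keep full identification.

Artificial halves have had little checking against field replicates, and patchy mud fauna may make them understate noise. A few neighbouring cores next autumn would show whether they do.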